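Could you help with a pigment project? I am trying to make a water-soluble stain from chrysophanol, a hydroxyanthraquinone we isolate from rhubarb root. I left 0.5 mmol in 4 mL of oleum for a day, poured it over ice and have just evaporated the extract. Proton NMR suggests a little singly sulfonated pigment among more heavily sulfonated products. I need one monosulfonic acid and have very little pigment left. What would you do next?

I would give the mixture a chance to simplify before separating anything. Its close relative emodin loses surplus sulfonic acid groups after leaving oleum. Within about three hours in acetonitrile/hexane, unheated, its di- and trisulfonated forms all end up as one monosulfonic acid. Immediate separation could thus throw away your future product.

That behavior is established only for emodin. Chrysophanol has one fewer hydroxyl group and may react more slowly or stop elsewhere, and unactivated arenesulfonic acids generally need hot aqueous acid. Test it as follows.

First, write down how long after the quench you took your spectrum. Next, stir all the residue in acetonitrile/hexane at room temperature, keeping its traces of acid and water, which may be needed. After one hour and three hours, examine both liquids and any solid by NMR with an internal standard, comparing integrals per proton.

If the monosulfonic acid is rising, continue until the polysulfonated signals disappear, then purify and assign it by 2D NMR. Stop early if chrysophanol builds up. If nothing changes, fall back on separation.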